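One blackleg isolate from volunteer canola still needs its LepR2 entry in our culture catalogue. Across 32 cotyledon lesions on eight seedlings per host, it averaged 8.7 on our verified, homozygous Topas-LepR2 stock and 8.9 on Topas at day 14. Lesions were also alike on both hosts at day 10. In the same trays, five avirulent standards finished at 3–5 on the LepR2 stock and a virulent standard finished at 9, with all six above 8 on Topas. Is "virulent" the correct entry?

A cotyledon score depends on the host's background as well as its resistance gene. Where that background expresses the gene weakly, as in some Westar-derived lines, certain avirulent isolates cause severe lesions even though another is held in check. High scores from such plants need confirming in a strong background, however good a single control looks.

Your test was done in Topas, a strong background, and all five avirulent standards separated clearly from the virulent one. That concern does not apply, so make the usual comparison with the parent.

The 8.9 on Topas shows that the inoculum worked. The 8.7 on Topas-LepR2 is essentially the same amount of disease, lies far above your avirulent range, and matches the virulent standard. The day-10 reading also shows no early restriction.

Enter the isolate as virulent on LepR2, with no further host line required. Add the seed lot, scoring dates and control values to the record, and note that the entry describes a cotyledon reaction, which does not by itself predict crop losses.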